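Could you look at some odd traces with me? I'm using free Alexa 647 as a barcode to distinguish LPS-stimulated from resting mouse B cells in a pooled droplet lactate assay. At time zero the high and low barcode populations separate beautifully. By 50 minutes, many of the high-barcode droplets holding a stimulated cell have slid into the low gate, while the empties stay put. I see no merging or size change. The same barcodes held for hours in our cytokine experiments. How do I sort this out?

Most likely the cells and lactate mix together are destroying the dye. Live mouse B cells can fade Alexa 647 when the mix is present, which would explain why your empties and cytokine runs are fine. It looks like oxidation, possibly by cell-derived reactive oxygen species, but the mechanism is unproven.

To check, run stimulated cells with and without the mix, tracking whole-droplet intensity. Flag losses above the median plus three standard deviations of occupied, mix-free droplets. Repeat the complete mix with 10 mM N-acetylcysteine, as a 30-minute pretreatment and in the droplets. Rescue supports oxidation.

Also make cell-free droplets with barcode and mix, with and without a few millimolar lactate, plus lactate without the enzymes. This tests the kit reaction alone, so stability here doesn't clear the dye. Image some fields only at the start and end to see whether light contributes. If whole-droplet intensity holds, look for dye concentrating in the cells, which would call for a dextran conjugate.

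If your droplets stay in place, assign barcodes at time zero and track them, which should also rescue your existing runs. Avoid gating at 50 minutes or discarding faded droplets, as you would misassign or lose cells that tend to release more lactate. Report the fading fraction for each population.

For the next run, try a non-cyanine dye such as Alexa 405 or Atto 655, after the same live-cell test, or run the populations separately. Keep catalase and antioxidants out of measurement runs, since they can alter the cells and readout. Also compare lactate standards at both barcode levels, because a dye that consumes peroxide could bias the very comparison you want.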